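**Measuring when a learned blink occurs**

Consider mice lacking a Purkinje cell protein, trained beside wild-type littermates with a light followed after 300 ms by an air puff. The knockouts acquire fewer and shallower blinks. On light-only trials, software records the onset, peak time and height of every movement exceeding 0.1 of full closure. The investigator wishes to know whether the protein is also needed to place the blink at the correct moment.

Compare timing at equal response height. The detection criterion admits minor movements occurring at random, and their greater share in weak learners can distort raw onset and peak times even when learned blinks are punctual.

First plot amplitude against latency, checking for widely dispersed small events and for amplitude overlap between genotypes. For each timing measure, use `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)` as the main model. Enter single-trial amplitudes without centering within mouse or genotype. A difference that disappears may reflect weak learning. Present the unadjusted estimate alongside, because the protein could govern both height and timing.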